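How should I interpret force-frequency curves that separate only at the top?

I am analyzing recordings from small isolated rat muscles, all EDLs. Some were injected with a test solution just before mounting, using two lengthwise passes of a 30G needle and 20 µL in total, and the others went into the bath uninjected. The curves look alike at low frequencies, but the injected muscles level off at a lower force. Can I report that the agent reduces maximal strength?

Curves like these arise when a muscle is punctured along its length and tested soon afterwards, whether or not anything is injected. Two 30G tracks typically leave an EDL with about 70% of its maximal specific force, far less than you would guess from the needle's area. The gap is clearest at 100–200 Hz and may be undetectable in twitches or at 60 Hz. Adding 20 µL of saline does not noticeably widen it.

Your comparison therefore mixes the agent's effect with the injury of delivering it. To separate them, run four groups on the same timetable: untreated, needle-only, vehicle and agent. Standardize how many passes you make, how far they go and in which direction. Compare each group's high-frequency specific force with that of the preceding group to obtain the puncture, fluid and agent effects in turn. Claim that the agent weakens muscle only if it falls reliably below vehicle.

Do not just correct your existing numbers by 0.7. That value comes from limited work, and your new controls will show whether it suits your preparation.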